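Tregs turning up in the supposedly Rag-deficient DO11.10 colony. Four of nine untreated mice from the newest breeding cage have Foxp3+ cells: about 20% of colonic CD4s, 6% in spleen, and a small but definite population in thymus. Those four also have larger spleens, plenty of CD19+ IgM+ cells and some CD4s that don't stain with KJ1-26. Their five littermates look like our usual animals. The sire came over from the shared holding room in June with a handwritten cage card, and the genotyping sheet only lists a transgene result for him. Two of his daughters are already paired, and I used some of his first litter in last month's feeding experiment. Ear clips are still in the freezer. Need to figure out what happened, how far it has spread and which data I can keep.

The sire is most likely Rag heterozygous. With a Rag-null dam, half his pups would make B cells and rearrange endogenous TCRs, allowing thymic Tregs, which fits your four of nine.

Genotype the clips from both parents and all his litters for wild-type and knockout Rag alleles, with known controls. Blood CD19 staining gives a same-day answer. If he's null, check the dam and parentage.

Stop using his line meanwhile, and trace every mating since June, including both daughters and their pups. Rebuild from confirmed nulls, and genotype incoming breeders.

For the feeding experiment, keep confirmed nulls and exclude heterozygotes and untraceable mice, because existing Tregs confound induction. Exclude by genotype rather than Foxp3 result, and repeat if cells were pooled across genotypes or groups become too small. Even true nulls can have plenty of gut Tregs without ovalbumin, probably from cross-reactive food or microbial antigens. This varies between colonies, so check your baseline in untreated confirmed nulls.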